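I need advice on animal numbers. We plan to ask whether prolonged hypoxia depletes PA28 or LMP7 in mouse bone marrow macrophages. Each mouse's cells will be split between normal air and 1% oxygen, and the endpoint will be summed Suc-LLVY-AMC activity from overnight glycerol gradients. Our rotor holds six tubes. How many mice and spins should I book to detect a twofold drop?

Your calculation assumes a known conversion between the amount of a subunit and the performance of the whole pool. If the pool can manage without that subunit, the expected effect may not exist, and replication won't create it.

Even total PA28 loss can leave macrophage gradient activity close to normal. For LMP7, which β5 replaces, the literature doesn't agree on whether activity changes, or in which direction, and we don't know why. A study sized for a twofold drop could return a convincing negative despite real depletion.

Make the proteins themselves your endpoint, since cleavage may reveal neither loss. Blot every lysate for PA28β and LMP7, and calculate mouse numbers from the variation in paired band ratios in a small pilot.

Book your first spins for calibration, because other groups' mixed results can't tell you how your preparation will behave. Two spins, each with two wild-type, two PA28-deficient and two LMP7-deficient samples from separate mice, would be a reasonable start. Use their separation and scatter to decide whether further gradients are worth booking.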